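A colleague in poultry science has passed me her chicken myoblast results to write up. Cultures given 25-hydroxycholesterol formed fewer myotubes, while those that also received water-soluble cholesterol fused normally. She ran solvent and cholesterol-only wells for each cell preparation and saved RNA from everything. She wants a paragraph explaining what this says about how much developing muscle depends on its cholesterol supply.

Added cholesterol can lift the repression that 25-hydroxycholesterol places on SREBP-2 targets, although feedback would predict the opposite. Her rescued myoblasts might therefore have regained the whole biosynthetic pathway, intermediates included. This can happen in human T cells, but I do not know about chicken muscle, so I need her RNA.

I will run chicken LDLR, HMGCS1, FDFT1 and DHCR7 assays on all four treatments. For each gene I take 2^(−ΔCt), with ΔCt being target Ct minus reference Ct, and express it relative to that preparation's solvent well.

What matters most is the doubly treated sample. Normal fusion with the genes still down would suggest that cholesterol substituted for the blocked pathway. Normal fusion with the genes back up would fit extra supply, renewed synthesis or a neutralised oxysterol, and I could write only that cholesterol counteracted the treatment and fusion followed pathway expression.

In that event I will suggest a statin titration with and without mevalonate as an independent test, plus a cholesterol assay before she claims any shortage.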